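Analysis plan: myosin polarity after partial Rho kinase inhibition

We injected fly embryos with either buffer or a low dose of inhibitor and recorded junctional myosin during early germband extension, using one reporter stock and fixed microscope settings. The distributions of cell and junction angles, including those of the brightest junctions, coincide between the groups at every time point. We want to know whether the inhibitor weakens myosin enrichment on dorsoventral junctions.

The customary first choice is the ratio of dorsoventral to anteroposterior junction intensity, and we will use it. That ratio misleads when a pull rotates enriched junctions closer to the axis in one group, mimicking recruitment. Our angle distributions coincide, so alignment cannot account for a difference. We will synchronise recordings to extension onset, calculate each embryo's ratio over time, and report the treatment difference with confidence intervals across embryos. Because experience elsewhere is mixed, the existing angle plots will accompany the result so that readers can verify the match.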